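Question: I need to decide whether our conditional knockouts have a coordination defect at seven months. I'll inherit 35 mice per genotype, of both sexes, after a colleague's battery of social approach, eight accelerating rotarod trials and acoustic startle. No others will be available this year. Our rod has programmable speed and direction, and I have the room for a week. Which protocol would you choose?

Best answer: The usual worry is sample size, but 35 per genotype is generous for this work.

I'd look harder at the fact that your subjects will already know the challenge. Whatever is applied repeatedly tends to reveal less than it did at first. Psychologists meet this when they play mood clips before successive blocks of decisions: people keep reporting the mood, but its influence on their choices dwindles. The reason there is unknown.

In your case the likely route is learning. Those eight trials may bring impaired knockouts level with controls, and you would dismiss a real phenotype. Switching to high fixed speeds is no safeguard, since even equal practice on the accelerating rod may hide a deficit at every speed. That rests on one mouse line, so treat it as a risk.

Get each animal's trial counts and ages. Then give two trials of something unfamiliar and hard, such as rapid reversals of direction. Repeat the accelerating protocol that same week, so that ageing isn't mistaken for unmasking, and inspect each trial and sex before pooling. Impairment only on reversals suggests compensation, though the task's difficulty could also explain it. If both tests look normal, you have support for preserved coordination, which you should report as obtained in rotarod-experienced mice.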